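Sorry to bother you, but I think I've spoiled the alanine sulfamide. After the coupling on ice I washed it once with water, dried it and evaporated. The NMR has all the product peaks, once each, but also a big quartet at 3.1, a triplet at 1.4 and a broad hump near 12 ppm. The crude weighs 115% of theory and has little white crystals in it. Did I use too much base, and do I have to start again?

You haven't spoiled it, and there's no need to start again. Those extra signals are triethylammonium chloride, the normal byproduct of the coupling, which also explains the crystals and the extra weight. They don't mean you used too much base, as free triethylamine would appear near 2.5 and 1.0 ppm. One water wash often leaves some salt behind, especially from dichloromethane, and your single set of product peaks is a good sign.

Dissolve the crude in ethyl acetate, about 30 mL per gram, and don't worry if the crystals stay undissolved. Wash twice with 10 mL of water, once with 5% citric acid and once with brine. Dry over sodium sulfate, filter, evaporate and pump to constant weight. Keep the aqueous layers until you have weighed the product, because small alanine derivatives can be somewhat water soluble. If recovery is low, saturate them with salt and extract twice more with ethyl acetate.

Then rerun the NMR and check that the quartet at 3.1 has gone. It is a better guide than the triplet, which can overlap your alanine methyl doublet. If a trace remains, pass the material through a short silica plug in ethyl acetate, which holds the salt back. The weight should now fall below theory, and that will be your real yield.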